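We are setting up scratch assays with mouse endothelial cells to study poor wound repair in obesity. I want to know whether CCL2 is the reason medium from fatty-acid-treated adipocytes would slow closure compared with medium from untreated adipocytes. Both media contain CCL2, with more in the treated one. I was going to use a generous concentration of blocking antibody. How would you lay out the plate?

Include half your intended concentration as well. In Swan-71 trophoblast scratches, doubling an effective dose of CXCL8 and CCL2 antibodies erases the rescue and slows controls. Whether endothelial cells do this is unknown, so one generous dose could mislead you.

Put both concentrations into both media, with matched isotypes and antibody-free wells. Image before control wounds close, and judge recovery against unblocked medium from untreated adipocytes. Keep the full dose if it fully rescues. If half works better, or the full dose only slows the control, go lower before you dismiss CCL2.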